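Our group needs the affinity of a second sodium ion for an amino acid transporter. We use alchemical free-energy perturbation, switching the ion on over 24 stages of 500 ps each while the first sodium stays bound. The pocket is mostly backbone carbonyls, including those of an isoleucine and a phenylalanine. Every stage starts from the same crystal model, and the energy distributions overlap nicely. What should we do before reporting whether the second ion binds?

A carbonyl's position can depend on its residue's rotamer, and the preferred rotamer can change when an ion arrives. Brief alchemical stages may miss that exchange, making a stable complex look unfavorable despite good energy overlap.

Begin by following the side-chain dihedrals of all pocket residues through the stages, including those that never approach sodium. Evidence for this coupling comes largely from a chloride exchanger, so test it in your protein.

For a sluggish torsion, the priority is to rerun the entire transformation in each rotamer, keeping one restraint that barely prevents escape at every stage. Remove its within-basin bias and apply your usual bulk and standard-state terms to get each binding free energy ΔGₛ.

Then umbrella-sample the torsion with zero, one and two sodium ions present, until different starting rotamers give the same curves. Take the populations pₛ from the one-ion curve and calculate

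ΔG = −kT ln Σₛ pₛ exp(−ΔGₛ/kT).

Report the individual values too. As a check, the rotamer that binds more tightly should be enriched in the two-ion curve.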